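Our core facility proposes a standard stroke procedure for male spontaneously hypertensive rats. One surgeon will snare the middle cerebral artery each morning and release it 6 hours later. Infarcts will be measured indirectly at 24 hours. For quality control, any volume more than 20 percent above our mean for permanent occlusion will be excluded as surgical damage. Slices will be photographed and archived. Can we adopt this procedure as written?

Review. Your exclusion rule treats the uninterrupted insult as the worst that biology can produce. Wherever a procedure also includes ending the insult, that step may cause injury that the uninterrupted case never sees. A cutoff borrowed from one can then reject real results from the other.

Here the extra step is returning blood to long-starved brain. The rule could remove most of your correctly operated rats, bias the mean downward and cast doubt on a competent surgeon.

Infarcts after late release can be larger than permanent ones. With this strain and snare, 6 hours can yield roughly 50 percent more, even measured indirectly, although release at 2 to 4 hours gives no hint of it. The mechanism is unsettled and findings elsewhere are mixed, so establish your own range first. Drop the cutoff, and pilot permanent, 6-hour and sham groups side by side. Record swelling separately as the contralateral to ipsilateral hemisphere ratio. Large infarcts with a lower ratio and clean shams would fit injury from reflow. Base exclusions on recorded events, such as a torn vessel or failure to reopen.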